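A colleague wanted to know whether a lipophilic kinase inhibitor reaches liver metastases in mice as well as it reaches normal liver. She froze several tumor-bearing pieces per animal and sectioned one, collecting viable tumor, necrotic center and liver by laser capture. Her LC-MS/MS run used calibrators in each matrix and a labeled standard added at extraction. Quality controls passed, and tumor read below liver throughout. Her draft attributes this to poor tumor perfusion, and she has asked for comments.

The perfusion explanation is premature, because the data do not yet establish that tumor contains less drug. The dosed tissue was sectioned and left on a microscope stage, whereas the standards entered at extraction. They cannot register earlier losses or incomplete release of bound drug. If tumor yields a smaller share of its drug than liver does, it can read lower while containing more. Consistency between mice shows precision, and would occur with this bias too.

I recommend the following work.

1. Use the remaining pieces from the same mice. Dissect liver and viable tumor by hand, trim all liver from the tumor, and assay both as conventional homogenates. This is the essential addition.
2. Test the inhibitor's stability in each matrix for the duration of a capture session, and keep future sessions short. Faster work alone may not close the gap.
3. Divide each captured concentration by its matching homogenate concentration. Take the geometric mean across mice, with a confidence interval, to obtain f(tumor) and f(liver) separately. A pooled factor would leave the ratio unchanged.
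4. Divide captured values by their own factor. The corrected tumor-to-liver ratio is the raw ratio × f(liver) / f(tumor). Bootstrap whole mice, recalculating both factors each time.
5. For necrotic centers too small to dissect by hand, borrow the tumor factor, declare the assumption, and see whether other plausible values alter the conclusion.
6. Plot both preparations by tissue before and after scaling. Any remaining pattern argues against a constant factor.

Severalfold differences in recovery are possible, but the evidence is limited and this inhibitor may show none. If the factors match, her ratio stands. The revision should identify scaled values and acknowledge that hand-cut and captured regions are not anatomically identical. Until then, it can say that drug reaches the metastases, with its concentration relative to liver unresolved.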